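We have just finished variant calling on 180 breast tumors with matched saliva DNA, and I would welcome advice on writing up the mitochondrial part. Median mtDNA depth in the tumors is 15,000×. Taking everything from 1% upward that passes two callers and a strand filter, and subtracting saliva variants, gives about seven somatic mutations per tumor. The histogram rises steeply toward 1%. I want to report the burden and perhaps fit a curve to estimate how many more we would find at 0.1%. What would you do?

I would skip the curve and provisionally recount at 5%. That steep rise may be systematic error, which can survive your depth, both callers, strand filtering and saliva subtraction.

Start with a high-confidence group: both callers agreeing, tumor above 5%, saliva below 1%, and at least two reads on each strand, omitting positions 513–525 and 3105–3109. Display its spectrum by strand and three-base context. Expect mainly heavy-strand C>T and light-strand T>C, and view the control region separately because its bias is reversed.

Most importantly, compare your 1–2%, 2–3% and 3–5% calls with that group. Surplus T>G or flatter strand bias suggests false calls. With T>G proportions p in a band and r in the confident group, roughly (p − r)/(1 − r) or more is artifact, provided the real spectrum is constant.

Go below 5% only if all the added bands match. They might, as this default has not been widely tested. Cross-check burden and recurring sites against other breast cohorts, and describe mismatched bands as unresolved. Pursuing rarer mutations will take independent, error-corrected libraries.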